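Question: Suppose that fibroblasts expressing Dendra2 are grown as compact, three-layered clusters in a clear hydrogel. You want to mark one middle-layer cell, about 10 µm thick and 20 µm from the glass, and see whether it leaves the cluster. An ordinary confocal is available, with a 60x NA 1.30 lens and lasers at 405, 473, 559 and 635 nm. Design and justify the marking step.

Model answer: The chosen object is sandwiched between others carrying the same switch. If one wavelength can throw that switch, it can do so wherever it passes, however thin the displayed optical section. Thus 405 nm light would likely redden the outer layers, and a departing surface cell could be misread as an escape from the interior.

Choose primed conversion, which this instrument supports without optics to separate the beams. Its dependence on two colours is probably what holds conversion to about 4–8 µm axially in protein gels. Illuminate simultaneously with 473 nm at 2–4 µW and 635 nm at 1–2 mW, measured at the sample. Scan a central 4–5 µm circle at about 2 µs per pixel for up to a minute. Cell clusters may differ from protein gels, so confirm in side view that both outer layers remain unconverted before tracking.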